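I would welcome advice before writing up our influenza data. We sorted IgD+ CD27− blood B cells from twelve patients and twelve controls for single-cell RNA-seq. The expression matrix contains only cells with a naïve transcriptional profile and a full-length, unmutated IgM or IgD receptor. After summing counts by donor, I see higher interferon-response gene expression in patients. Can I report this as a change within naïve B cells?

A hasty verdict would wrongly blame memory cells. They can distort disease comparisons when surface markers alone define naïve cells, because each group may carry a different share. Every cell in your matrix also has an unmutated, unswitched receptor and a naïve profile, which supplies the independent evidence of identity.

Proceed with your donor-level analysis, correct for batch and multiple testing, and report the change. Re-sorting with CD20, CD21 and CD24 would needlessly lose cells. Experience with this gate varies between labs, so verify receptors again in any future bulk sort.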